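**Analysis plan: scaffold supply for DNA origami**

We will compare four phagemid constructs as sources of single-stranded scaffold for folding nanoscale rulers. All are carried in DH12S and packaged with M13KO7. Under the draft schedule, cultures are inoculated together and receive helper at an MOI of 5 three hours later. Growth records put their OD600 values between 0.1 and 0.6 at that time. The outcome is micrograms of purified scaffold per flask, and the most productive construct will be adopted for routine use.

The sixfold spread in density at infection could decide the ranking by itself. In this system, output follows the number of cells initially infected, so a culture infected at 0.1 should yield several times less than one infected at 0.6. Matching the MOI does not correct this, and neither does overnight growth or extra helper. We will therefore schedule infection by density.

**Verification.** Evidence for this effect is narrow, and laboratories disagree. We will first compare both densities at a fixed MOI in small cultures, with and without subsequent dilution, using the gel assay below.

**Production.** Three independent cultures per construct will grow in 200 mL of selective 2xYT in 2 L baffled flasks at 37 °C and 225 rpm. As each reaches OD600 0.6, it will receive MOI × OD600 × 8 × 10⁸ × mL of helper, or 4.8 × 10¹¹ pfu at MOI 5. After 30 minutes static and 90 minutes shaking, we will add kanamycin to 75 µg/mL and shake overnight. Infected cultures will never be diluted to match densities, because dilution can eliminate production.

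**Gel assay.** Particles from 1 mL will be digested in 50 µL of TE containing 0.1% SDS and 100 µg of proteinase K (42 °C, one hour), then examined on 0.7% agarose for scaffold and helper bands.

**Recovery.** Cleared, filtered supernatants will be precipitated with 0.2 volumes of 30% PEG-8000 in 3 M NaCl (4 °C, at least one hour). Pellets will be lysed in 2% SDS (70 °C, 20 minutes), treated with plasmid-kit neutralization buffer, clarified, and purified on anion-exchange columns with spare capacity.

**Reporting.** We will list each yield beside its infection density and A260/A280, which should be near 1.8. Flasks infected well below target will be repeated before constructs are ranked by mean yield.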